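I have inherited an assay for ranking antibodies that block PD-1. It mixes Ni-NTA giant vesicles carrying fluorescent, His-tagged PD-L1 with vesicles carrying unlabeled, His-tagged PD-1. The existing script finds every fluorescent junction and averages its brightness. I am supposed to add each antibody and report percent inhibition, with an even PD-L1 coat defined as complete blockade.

Would perfect blockade really leave an even coat? PD-L1 can gather between these vesicles without PD-1, although PD-1 alone does not behave that way. The script would keep finding junctions between two PD-L1 vesicles, and I could mistake an excellent antibody for a partial blocker.

My first wells will therefore contain each protein separately, at the assay loading, with CD58 alone as a negative control. I need background-subtracted means for R = I(junction) / [I(free A) + I(free B)]. Plain overlap gives 1, which I will check with a membrane dye. Three independent preparations should show me how far PD-L1 rises above that unaided. The evidence for this behavior comes from a single laboratory, so I need the value for our own material.

Next I will put a distinct lipid dye in the PD-1 vesicles and make the script sort junctions by partner. Inhibition will come only from PD-L1–PD-1 pairs. I will tabulate PD-L1–PD-L1 pairs separately, since their persistence would not mean that an antibody had failed to block PD-1.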